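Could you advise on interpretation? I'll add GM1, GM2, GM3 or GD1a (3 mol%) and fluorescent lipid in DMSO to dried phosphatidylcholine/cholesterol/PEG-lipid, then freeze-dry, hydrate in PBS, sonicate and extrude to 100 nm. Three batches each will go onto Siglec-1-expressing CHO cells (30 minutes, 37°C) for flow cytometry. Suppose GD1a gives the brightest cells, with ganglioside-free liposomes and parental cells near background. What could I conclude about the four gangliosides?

Hydration and extrusion were developed for bilayer-forming phospholipids. The method relies on the components mixing well and staying in the membrane once water is added, so that the final composition matches the recipe. Gangliosides have large, charged headgroups and form micelles on their own, which raises the possibility that the four preparations contain different amounts of ligand.

However, gangliosides have the property that matters: a two-chain ceramide anchor that partitions strongly into phosphatidylcholine/cholesterol bilayers. At 3 mol%, they are well below the proportions at which mixed micelles separate out. They are also combined with the other lipids before hydration, then sonicated and extruded, so incorporation should be high for all four. To create a clear lead for GD1a, the others would probably need to suffer substantial selective losses. GD1a is the most hydrophilic of the set, so any loss to the water would more likely work against it.

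The readout also assumes comparable fluorescence per liposome. The same dye input and extrusion size make large differences unlikely across three batches. At 37°C, the signal includes both bound and internalised liposomes, while the two negative controls argue against appreciable nonspecific uptake or dye transfer.

The result would therefore support the conclusion that GD1a is the most effective of the four at directing these liposomes to Siglec-1-expressing cells, through an interaction requiring both ganglioside and receptor. This fits its structure: GD1a presents a terminal α2,3-linked sialic acid on an extended glycan, whereas GM1 and GM2 have only an internal, branching sialic acid, and GM3 holds its terminal one close to the membrane. The ranking describes binding plus uptake at 3 mol% in this PEG-containing formulation, rather than intrinsic affinity. Any of the other three that exceeds the ganglioside-free control can be considered a weaker targeting ligand under these conditions.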